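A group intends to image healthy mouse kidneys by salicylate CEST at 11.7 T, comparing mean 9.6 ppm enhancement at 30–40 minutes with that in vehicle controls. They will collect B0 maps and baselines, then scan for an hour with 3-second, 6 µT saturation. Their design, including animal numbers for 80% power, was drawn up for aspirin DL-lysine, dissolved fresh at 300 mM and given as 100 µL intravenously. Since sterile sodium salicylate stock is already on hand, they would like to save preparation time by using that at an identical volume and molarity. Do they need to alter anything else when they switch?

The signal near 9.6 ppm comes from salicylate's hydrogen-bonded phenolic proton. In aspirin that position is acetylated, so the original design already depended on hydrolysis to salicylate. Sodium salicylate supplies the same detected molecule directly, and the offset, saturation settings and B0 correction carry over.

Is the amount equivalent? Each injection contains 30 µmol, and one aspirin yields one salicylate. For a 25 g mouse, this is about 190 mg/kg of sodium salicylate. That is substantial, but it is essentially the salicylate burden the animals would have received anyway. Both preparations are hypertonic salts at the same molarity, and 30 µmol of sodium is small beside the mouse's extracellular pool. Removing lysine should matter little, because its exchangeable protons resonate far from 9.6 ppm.

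Does an equal amount injected mean equal enhancement in the kidney? The animal numbers depend on that, and they were calculated for aspirin. Hydrolysis takes only minutes, but those are the minutes in which the bolus distributes, and the two molecules need not bind proteins or enter tissues alike. Argument cannot say whether this matters at 30–40 minutes, or which compound it would favor.

The empirical answer is surprising. Sodium salicylate can give only about a third of the kidney contrast of equimolar aspirin DL-lysine, although both peak in that window. The evidence is thin and the ratio approximate. Aspirin's weaker albumin binding may help delivery, but that explanation is untested. With unchanged scatter, a third of the effect would require roughly nine times as many animals. Imaging about three mice with each agent would indicate the shortfall on their scanner, though even that would cost more time than the stock saves.

They cannot safely switch and keep their group sizes. They should stay with aspirin DL-lysine, dissolved fresh at 300 mM, about 98 mg/mL, and given as 100 µL.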